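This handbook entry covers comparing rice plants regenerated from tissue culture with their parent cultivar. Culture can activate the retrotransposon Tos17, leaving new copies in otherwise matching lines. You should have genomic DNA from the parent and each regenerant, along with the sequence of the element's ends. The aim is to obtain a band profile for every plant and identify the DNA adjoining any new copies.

1. Put one 19-base tail on an outward-facing primer with 26–32 matching bases and on four walkers, each ending in ten degenerate bases and a six-base palindrome. Different palindromes reach different flanks.
2. Mix 30–40 ng DNA, 0.2 µM specific primer and 0.4 µM of one walker. Use Taq, because proofreading can erode the palindrome. Include single-primer controls to reveal background.
3. Enrich flanks linearly with 20 cycles annealing and extending at 72°C.
4. **Allow only one to three cycles annealing at 55–65°C.** This matters most. Although walker sites abound, background requires two inefficient walker events and junctions require one, which probably explains why routine nesting is wasted effort.
5. Dilute 25-fold and run 23–29 two-step cycles at 70–72°C with 0.4 µM tail primer, which roughly preserves the junctions' advantage.
6. Read bands as junctions if the controls show only faint smears. If the walker alone gives bands, reduce the cycles in step 4.
7. Clone new bands and verify the element-to-flank boundary, because support comes from maize alone. A missing band does not prove that an insertion is absent.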